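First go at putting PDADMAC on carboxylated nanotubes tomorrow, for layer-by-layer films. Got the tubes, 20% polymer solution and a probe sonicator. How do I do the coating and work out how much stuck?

Disperse 20 mg of tubes in 40 mL of water at pH 8, probe sonicating on ice for 15 minutes with low-power pulses. Handle dry tubes in an enclosure.

Dilute 2 mL of polymer stock to 40 mL with 0.1 M NaCl. Drip the tubes into it with vigorous stirring, since keeping polymer in excess limits clumping. Stir for an hour, centrifuge at about 15,000 g for 30 minutes, and wash three times with water. Filter if they won't pellet, and keep your film stock wet.

For loading, get nitrogen analysis on dried coated tubes, uncoated tubes and polymer (PDADMAC is 8.7% nitrogen). The polymer fraction is (coated minus uncoated)/(polymer minus uncoated). Alternatively, run TGA under nitrogen on 5 mg of each, using losses between 150 and 600 °C in that formula, and check it once against nitrogen analysis. Avoid air or oxygen, where coated tubes may burn early and be counted as polymer.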